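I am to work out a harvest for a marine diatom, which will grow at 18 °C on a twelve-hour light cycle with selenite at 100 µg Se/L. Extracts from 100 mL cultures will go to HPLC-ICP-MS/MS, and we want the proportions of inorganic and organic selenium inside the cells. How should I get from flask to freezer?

I will be extracting whole cells and calling everything I recover "inside". A measurement that cannot tell a compartment from its border credits it with both. Microscopists meet this when mapping tension in a cell's bottom membrane: the outline reads high, probably because some upper membrane enters the same optical slice.

My border is the cell surface, bathed in selenite. Anything clinging there would make the diatom seem poorer at converting selenium than it is. Plain saline leaves selenite on some other marine phytoplankton, so I should suspect it here.

I will start with three centrifugal washes in ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, then freeze the pellet in liquid nitrogen. The phosphate probably competes for surface sites. To validate this for a diatom, I will split one culture and compare one, two and three washes, with and without phosphate. In the cell extracts, selenite per cell should fall toward a plateau while the organic peaks hold steady.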